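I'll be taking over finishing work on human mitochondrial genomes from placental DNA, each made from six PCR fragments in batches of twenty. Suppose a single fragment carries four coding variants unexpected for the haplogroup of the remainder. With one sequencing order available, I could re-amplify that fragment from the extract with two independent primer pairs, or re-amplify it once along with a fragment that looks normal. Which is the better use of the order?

Two primer pairs sounds rigorous, but both would examine the same component of something assembled from separate preparations. When components conflict, the doubt attaches to each side. Looking normal shows that a component came from some plausible source, without showing that it came from this one.

My five unremarkable fragments would look just as tidy if they belonged to another placenta in the batch. In that less common case, both primer pairs would confirm the four variants, and I'd feel especially sure of a genome that was mostly somebody else's. I would have recorded the true lineage's markers as private mutations on a false background.

I'll take the second option. The strange fragment may be the only one from the right sample, so its reproducibility can't certify the rest. Both reactions must start from the original DNA, because stored products would retain an exchange. I'll read the strange fragment completely, overlaps too, and pick its partner for sites that tell the candidate lineages apart.

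After classifying them separately, I'll replace the whole strange fragment if it now agrees with a confirmed partner. If it stays put and the partner switches lineage, the genome stays unfinished until I can resequence all six.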